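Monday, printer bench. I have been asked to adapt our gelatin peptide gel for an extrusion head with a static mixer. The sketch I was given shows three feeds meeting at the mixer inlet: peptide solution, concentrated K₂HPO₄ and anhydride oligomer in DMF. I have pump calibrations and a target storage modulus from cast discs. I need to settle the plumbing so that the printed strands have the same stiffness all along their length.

Merging all the feeds at once is the usual arrangement, but here phosphate would form a precipitate with the peptide just as cross-linking began, giving me weak, irregular strands. Injecting phosphate further downstream would still leave solid dissolving during the reaction.

I will therefore use two feeds. For the first, I will blend peptide and phosphate, at about 104 mM phosphate for a longer working time, mixing thoroughly for at least 30 s and loading only once it is fully clear. The oligomer will join it at the mixer at an equal flow rate.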